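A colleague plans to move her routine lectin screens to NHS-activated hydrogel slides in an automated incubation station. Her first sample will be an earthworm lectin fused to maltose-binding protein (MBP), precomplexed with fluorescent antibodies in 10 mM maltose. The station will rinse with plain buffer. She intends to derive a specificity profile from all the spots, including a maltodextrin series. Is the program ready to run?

She should change both solutions first. On epoxy slides probed with antibody precomplexes, 10 mM maltose leaves MBP signals on maltotriose and longer maltodextrins, where they mimic lectin binding. Maltotriose clears them there and is a sensible precaution on hydrogel too.

She should substitute 10 mM maltotriose during binding and add competitor to the rinse reservoir. She also needs MBP alone, with and without maltotriose, at matching molarity and with identical detection. Her profile should include only glycans that bind the fusion in all replicates and stay blank with the blocked tag.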